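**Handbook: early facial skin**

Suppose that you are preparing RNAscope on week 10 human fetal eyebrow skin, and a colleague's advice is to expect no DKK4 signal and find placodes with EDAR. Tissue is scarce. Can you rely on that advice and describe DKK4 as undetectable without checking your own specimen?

No. Uncultured week 14 torso placodes show essentially no DKK4 staining, but early facial skin is less certain.

1. Co-stain uncultured sections for DKK4 and EDAR, because EDAR reliably locates human placodes. Add a negative control probe to define background.
2. Culture spare pieces for about 20 hours with vehicle or 250 ng/mL WNT3A and 500 ng/mL RSPO2, because induced staining validates the probe.
3. Score native expression only in uncultured sections, since even unstimulated explants can stain.
4. If stimulated pieces stain and native placodes don't, report DKK4 as below detection at this age and site.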